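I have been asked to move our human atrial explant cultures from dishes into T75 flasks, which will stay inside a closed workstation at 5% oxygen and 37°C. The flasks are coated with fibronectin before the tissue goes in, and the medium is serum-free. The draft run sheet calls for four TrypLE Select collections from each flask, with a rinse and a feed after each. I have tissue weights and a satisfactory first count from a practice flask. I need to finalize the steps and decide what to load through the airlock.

What will the second wave of cells crawl on? The sheet supplies fibronectin once, then exposes it to a protease at every collection. About seven minutes of TrypLE may be enough to strip it, and our medium has no serum to replace the attachment proteins. Rinsing removes enzyme but repairs nothing, and I cannot assume that matrix laid down by the cells survives either. The tissue could go on releasing cells that simply clump or retreat. My good first count tells me nothing about this.

So fibronectin goes through the airlock for every collection except the last, and the sheet will read as follows.

1. Remove the medium and rinse with calcium- and magnesium-free saline.
2. Add 1× TrypLE Select at 37°C until the outgrowth lifts, allowing seven or eight minutes at most.
3. Dilute and collect the cells, then rinse gently so the fragments stay attached.
4. Cover the growth surface and tissue with 10 µg/mL fibronectin in saline for 30 minutes at 37°C.
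5. Replace that solution with complete serum-free medium and resume incubation.
6. Collect again near confluence.

Scaling from about 5 mL per 100 mm dish, I will allow 7 mL per flask. That is 70 µg each time, or 210 µg for three recoatings. Regrowth ordinarily takes about a week, but with oxygen and temperature held steady it could take only two to five days, so I will look daily. I want to see flattened cells moving outward. Aggregates beside bare plastic would make me suspect adhesion before spent tissue.

The evidence for this failure is thin, and coating loss is an inference. Before promising yields, I will divide tissue from several donors by mass among refeeding alone, recoating, and medium containing 10 µg/mL fibronectin. Viable cells per milligram and the ratio of second to first harvest will show what our flasks need.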